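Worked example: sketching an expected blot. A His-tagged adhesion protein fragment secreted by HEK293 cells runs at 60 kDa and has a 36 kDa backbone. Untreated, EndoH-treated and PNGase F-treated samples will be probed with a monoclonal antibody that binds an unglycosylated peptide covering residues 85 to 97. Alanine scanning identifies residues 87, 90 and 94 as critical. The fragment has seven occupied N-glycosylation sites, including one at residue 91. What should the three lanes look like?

Draw the untreated band at 60 kDa. In the PNGase F lane, draw only a dashed outline at 36 kDa, labelled "protein present but possibly undetected".

A dark, sharp band is the tempting answer, since the antibody needs no sugar. However, the test peptide has asparagine at position 91, whereas PNGase F leaves aspartate. Although 91 is not a critical contact, its new negative charge sits among the contacts and could prevent binding.

EndoH preserves the asparagine with one sugar attached, so that lane may remain visible. Draw a smear from 60 kDa toward backbone size if your cell line produces mixed glycans, or little shift if they are mostly complex.

Accompany the experiment with a Coomassie gel and an anti-His blot of the same digests. Include an enzyme-only lane, because PNGase F runs near 35 kDa. If both controls show the fragment, a blank lane means lost recognition.

This prediction rests on limited evidence. The proposed cause can be tested by comparing binding to peptides with asparagine or aspartate at 91.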